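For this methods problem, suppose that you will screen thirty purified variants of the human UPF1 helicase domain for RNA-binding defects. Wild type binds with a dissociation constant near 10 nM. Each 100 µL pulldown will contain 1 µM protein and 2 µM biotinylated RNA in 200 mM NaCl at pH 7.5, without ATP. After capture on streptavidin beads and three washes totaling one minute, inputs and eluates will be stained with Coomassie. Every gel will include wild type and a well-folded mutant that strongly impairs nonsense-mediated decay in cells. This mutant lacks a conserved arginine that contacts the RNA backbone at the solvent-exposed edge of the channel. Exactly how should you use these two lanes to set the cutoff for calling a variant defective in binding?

My first thought is to put the cutoff midway between wild type and the mutant, but that requires the mutant to fail in this pulldown. Good folding excludes gross misfolding, yet its decay defect could reflect impaired ATPase coupling or translocation. Losing one exposed backbone contact might weaken binding only modestly, though labs report mixed results on whether such mutants keep a near-normal pulldown band.

Would I see a modest loss? With 2 µM RNA and 1 µM protein, at least 1 µM RNA stays free. Wild-type occupancy is about 1,000/(1,000 + 10) = 99%, and an assumed tenfold weaker mutant still reaches about 1,000/(1,000 + 100) = 91%. Coomassie would hardly separate those.

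The washes might. Assuming an association rate of 10⁶ per molar per second, wild type dissociates at 10⁶ × 10⁻⁸ = 0.01 per second. Over 60 seconds it retains exp(−0.6) ≈ 55%, while a mutant leaving tenfold faster retains exp(−6) ≈ 0.2%. With tenfold slower kinetics, however, they retain exp(−0.06) ≈ 94% and exp(−0.6) ≈ 55%, and rebinding on the beads could narrow that further. So I cannot predict whether the mutant lane will be empty or nearly normal, and it cannot anchor a cutoff.

I would use wild type to define 100% and score the arginine mutant as another unknown. I would add two things: a wild-type pulldown without RNA on each gel to define zero, and independent replicate pulldowns to measure scatter. Each score is then the variant's eluate-to-input ratio minus the no-RNA ratio, divided by the same difference for wild type. I would call a variant defective when it reproducibly falls more than three wild-type standard deviations below the wild-type mean.

I am fairly confident this will catch severe defects. Milder ones, quite possibly including the arginine mutant, may pass, so passing would not establish normal affinity.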